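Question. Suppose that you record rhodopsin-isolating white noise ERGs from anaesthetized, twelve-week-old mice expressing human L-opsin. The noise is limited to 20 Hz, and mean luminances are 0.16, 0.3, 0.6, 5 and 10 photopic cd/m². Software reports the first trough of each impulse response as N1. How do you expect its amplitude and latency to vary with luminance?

Model answer. The component is defined only by its order of appearance, while conditions change widely. If a signal reverses, that definition silently selects a former peak.

Here N1 should lie near 32 ms and shrink over the three dim levels. At 5 and 10 cd/m² it may seem to recover and slow to 40 ms, falsely suggesting a rebound of the ordinary rod response.

At about 2.5 to 10 cd/m², these mice can produce an inverted cone-like waveform, almost as large as the L-opsin response. Its mechanism is unsettled and laboratories' findings differ, so check polarity before measuring. Compare each trace with noise, the dimmest rod response and the negated L-opsin response at the same luminance. Build the rod curves from normally shaped traces alone, and present inverted ones separately, as recorded.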